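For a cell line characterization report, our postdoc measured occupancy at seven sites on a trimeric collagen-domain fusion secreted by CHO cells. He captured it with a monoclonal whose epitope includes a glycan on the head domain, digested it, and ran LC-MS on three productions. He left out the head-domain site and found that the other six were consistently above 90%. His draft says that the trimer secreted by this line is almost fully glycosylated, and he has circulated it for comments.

The data support that sentence only for the antibody-bound fraction. Omitting the epitope's glycan does not undo the selection, because molecules that escaped capture may lack glycans elsewhere too. Remote sites can appear fuller by something like 20 percentage points or more, and they would do so in every production.

To keep his claim, he needs a tagged version, purified through the tag and then by size exclusion, with the trimer peak checked by native gel. He should make at least two productions and purify part of each with the monoclonal for comparison. With both portions analyzed alike, occupancy is the glycosylated peptide's share of the combined glycosylated and unglycosylated signal. He should judge each site's route difference against production variability, without averaging the sites, and give the tag-derived figures as the result.

This bias has not been widely characterized, so he cannot assume its size or subtract a set amount. If the report must go out now, it should name the purification and say that vacancy across all secreted trimer may be substantially higher.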